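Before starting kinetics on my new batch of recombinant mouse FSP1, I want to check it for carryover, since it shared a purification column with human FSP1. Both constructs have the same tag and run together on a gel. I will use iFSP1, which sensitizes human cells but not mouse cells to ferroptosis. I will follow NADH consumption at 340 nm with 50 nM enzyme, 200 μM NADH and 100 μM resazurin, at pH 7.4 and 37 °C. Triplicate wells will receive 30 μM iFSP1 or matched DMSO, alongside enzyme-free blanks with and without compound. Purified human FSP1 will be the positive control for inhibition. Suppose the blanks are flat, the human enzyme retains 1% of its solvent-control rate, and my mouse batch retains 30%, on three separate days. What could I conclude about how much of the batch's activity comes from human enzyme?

Flat blanks tell me that the compound does not consume NADH or cause a drifting absorbance by itself, and matched DMSO accounts for the solvent. At 30 μM, the inhibitor is in 600-fold excess over enzyme, so binding to protein will hardly deplete it. The human control shows that it works in this assay, and agreement across three days makes a pipetting accident unlikely. I believe the 70% loss of activity.

Assigning that loss to human enzyme requires mouse FSP1 to be untouched by 30 μM iFSP1, and my only evidence for that comes from cells. There, the compound must get past serum proteins, cross a membrane and escape export and metabolism, so the concentration reaching the enzyme may be far below the dose applied. A cell may also survive with only part of its FSP1 activity. In my wells, the enzyme faces nearly the full dose and every partial loss registers. A mouse enzyme that binds iFSP1 a hundred times more weakly could look resistant in culture and still be substantially inhibited here.

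What does that do to the estimate? If pure mouse enzyme retains all its activity, the human share is 70 divided by 99, or about 71%. If it retains 60%, the share is about 51%. If it retains 30%, there is no human contribution at all. Each case gives exactly my result, and none of my controls distinguishes them. For column carryover to supply most of a batch's activity would also be surprising unless the mouse protein were scarce or largely inactive. I therefore lean toward direct inhibition of the mouse enzyme, though I cannot establish it.

I can conclude only that the human share lies somewhere between zero and about 71%. I will hold the kinetics and titrate iFSP1 against the batch, the human enzyme and a small mouse preparation made on unused resin. Real carryover should appear as a component inhibited at the same low concentrations as the human enzyme and absent from the clean preparation.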